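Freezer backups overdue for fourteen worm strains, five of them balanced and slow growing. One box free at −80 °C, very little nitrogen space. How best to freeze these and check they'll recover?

Put all fourteen at −80 °C, where worms keep for years, and use the nitrogen for duplicates of the balanced five.

Wash freshly starved, L1-rich plates into S buffer, add an equal volume of 30% glycerol in S buffer, and freeze five 1 ml vials per strain inside a foam box for slow cooling. Three 6 cm plates usually suffice. Start the balanced strains now from verified heterozygotes, with double the plates and an extra vial.

After a week, thaw one vial each onto seeded plates. Look for dozens of survivors that go on to breed, and single several from each balanced strain to confirm the expected progeny classes. Keep every strain growing until it passes, and refreeze failures from plates that have only just cleared.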